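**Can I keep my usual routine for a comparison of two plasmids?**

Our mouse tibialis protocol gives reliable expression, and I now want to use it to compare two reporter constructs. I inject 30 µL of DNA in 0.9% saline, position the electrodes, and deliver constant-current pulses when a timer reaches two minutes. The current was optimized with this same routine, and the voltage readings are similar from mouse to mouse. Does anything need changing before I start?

You can keep it. A pause is costly when DNA is injected in a nonionic carrier such as sucrose, which briefly lowers muscle conductance and so strengthens the field at constant current. That advantage fades within minutes, making immediate pulsing important.

Your DNA is in saline, so there is no conductance drop to lose, and you chose your current under the conditions you will actually use. Keep the two-minute interval, volume and electrode placement identical for both constructs, randomize the animals, and compare expression as usual.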